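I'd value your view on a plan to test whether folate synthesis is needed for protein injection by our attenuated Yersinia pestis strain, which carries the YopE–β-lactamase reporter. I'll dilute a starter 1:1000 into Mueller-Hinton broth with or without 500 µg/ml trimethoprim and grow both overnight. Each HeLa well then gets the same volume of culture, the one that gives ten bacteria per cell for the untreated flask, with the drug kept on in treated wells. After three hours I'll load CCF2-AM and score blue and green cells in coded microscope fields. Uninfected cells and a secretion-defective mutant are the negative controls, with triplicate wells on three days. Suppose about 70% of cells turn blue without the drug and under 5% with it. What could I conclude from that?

At first sight, a fall from 70% to under 5% says that injection needs folate synthesis. Your negative controls would show that the blue signal depends on secretion, and the coded fields and repeat days would make the difference believable.

But how many bacteria does each well actually receive? Trimethoprim at 500 µg/ml is far above what stops a susceptible strain from growing, and Mueller-Hinton has very little thymidine to bypass the block. You add the drug at the 1:1000 dilution, so the treated flask will stay near its starting density, or lose viability, while the untreated one grows perhaps several hundredfold to a thousandfold. Equal volumes then give ten bacteria per cell in the control and roughly 0.01 to 0.05 in the treated wells.

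Is that enough to explain the whole result? Yes. Even if every treated bacterium injected perfectly, only a few percent of the HeLa cells at most would meet one. Under 5% blue is what you would expect whether or not folate has anything to do with injection, and neither negative control separates those possibilities.

I would grow the culture without drug, split it, and expose one half briefly to trimethoprim or the other to solvent. Then match the inputs and plate them to confirm equal viable counts, both at infection and after the three hours. A dilution series of untreated bacteria would show how much blue signal to expect at each dose. I'd also blot for the reporter, since making less of it would look like injecting less, and check whether any remaining defect is reversed by supplying thymidine and the other folate-dependent products.

As planned, the explanation that holds is too few bacteria. The result would be consistent with trimethoprim stopping growth overnight, and you could conclude nothing about whether injection requires folate synthesis.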